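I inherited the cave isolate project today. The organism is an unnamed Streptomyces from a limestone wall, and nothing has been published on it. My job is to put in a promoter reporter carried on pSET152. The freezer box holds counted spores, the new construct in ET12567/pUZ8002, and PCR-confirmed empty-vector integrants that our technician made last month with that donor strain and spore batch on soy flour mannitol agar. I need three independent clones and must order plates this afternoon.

Do I need more than one kind of agar? I would if nobody had mated this organism. A new Streptomyces can look healthy on soy flour mannitol and still produce no exconjugants, so on a first attempt I would run casein starch agar beside it and try S17-1 as a second donor.

But those empty-vector integrants answer the question. These very spores accepted this backbone, from this donor, on the usual medium. Being unpublished doesn't make the isolate untested, and for three clones I have no reason to chase a higher yield.

I'll order soy flour mannitol plates with 10 mM MgCl₂ and follow our technician's conditions. That means mixing heat-treated spores with washed donor, leaving them overnight at 30 °C, and overlaying with nalidixic acid and apramycin at the concentrations that already worked. The empty vector will be my positive control, and a donor lacking it will be my negative. Then I'll purify three separate colonies and check both integration junctions and loss of the empty attachment site.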